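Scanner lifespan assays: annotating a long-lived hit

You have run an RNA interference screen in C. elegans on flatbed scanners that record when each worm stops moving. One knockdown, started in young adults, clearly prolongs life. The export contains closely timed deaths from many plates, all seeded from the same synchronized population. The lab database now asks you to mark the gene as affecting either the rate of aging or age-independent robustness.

Likely problem: It is tempting to fit the Gompertz hazard, a·exp(bt), and tick the box for whichever parameter is significant. Scanners supply enough deaths to make that choice look certain, but all these plates belong to one cohort. A new run may deliver the same hazard ratio and favor the other box.

Cause: Since log HR(t) = Δlog(a) + Δb·t, a shift in one parameter can absorb a shift in the other. A surplus of early deaths in the knockdown flattens its fitted slope, while a shortage steepens it. Bootstrapping plates cannot capture conditions that vary only between runs.

Remedy:

1. Enter the hit as "extends survival, category awaiting replication," with its Cox hazard ratio and survival curves.

2. Set time zero to the start of RNA interference in both groups, including only worms alive then.

3. Using flexsurv in R, fit `flexsurvreg(Surv(t, event) ~ rnai, anc = list(shape = ~rnai), data = d, dist = "gompertz")`. Record the rate a and doubling time ln(2)/b, where b is the shape, with intervals under that run's identifier.

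4. Plot the fit over the Kaplan–Meier curves. Refit with entry delayed past the earliest deaths, then with the last survivors censored. If a and b move oppositely, suspect compensation first.

5. Repeat the assay with a separately grown population, fresh plates and fresh bacteria. This step matters most, and adding plates from the original population does not replace it.

6. Analyze each run by itself. Compute z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and do the same for Δlog(a). Values beyond about ±2 indicate disagreement, although smaller ones do not prove agreement.

7. Assign a category only when the effects match in direction and approximate size. Mark a parameter as unaffected only if its intervals sit closely around zero. Otherwise, keep the survival annotation alone.

Limits: These are precautions drawn from limited mouse evidence, and they have not been validated as rules. Your own repeats will show how stable the assay is. Disagreement may reflect either fitting artifacts or real dependence on culture conditions.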